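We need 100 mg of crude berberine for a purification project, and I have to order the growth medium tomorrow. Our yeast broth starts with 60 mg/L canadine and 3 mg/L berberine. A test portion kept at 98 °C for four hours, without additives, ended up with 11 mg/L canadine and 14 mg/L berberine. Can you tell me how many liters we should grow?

Most people would divide 100 by 14 and grow about seven liters, but that could be several times too much. Canadine disappears well before berberine finishes forming, probably through slowly oxidizing intermediates, so your titer is unlikely to be final. Start heating replicate capped portions with equal headspace today, and sample at 12, 24, 36 and 48 hours, continuing until berberine levels off. Divide 100 mg by that concentration. For tomorrow's order, net yields of a third to 80%, plus your initial 3 mg/L, suggest two to four and a half liters. Confirm the plateau in your production vessel.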